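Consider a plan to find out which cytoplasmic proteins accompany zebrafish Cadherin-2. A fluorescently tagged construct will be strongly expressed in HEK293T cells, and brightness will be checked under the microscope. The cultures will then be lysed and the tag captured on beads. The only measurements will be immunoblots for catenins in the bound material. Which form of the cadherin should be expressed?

The standard choice is tagged full-length protein, whose drawback arises in embryos: overexpressed from mRNA it deforms the zebrafish hindbrain, and slim evidence suggests it arrests granule cells. Filming those cells calls for deleting EC2–EC4 and replacing the tail.

Here, however, the data come from lysates, so no measurement depends on migration. A catenin band arises because catenins attach through the cadherin tail, and removing that tail would erase the signal sought. Therefore express tagged full-length Cadherin-2 and perform the ordinary pull-down with a tag-only control.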